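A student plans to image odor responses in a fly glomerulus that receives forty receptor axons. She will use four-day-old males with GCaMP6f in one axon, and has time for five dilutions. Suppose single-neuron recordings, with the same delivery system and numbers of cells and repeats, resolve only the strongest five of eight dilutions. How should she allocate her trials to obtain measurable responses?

Model answer: She is using single-cell results to plan measurements at a site of convergence. This can exclude useful stimuli, because a response buried in each cell's spontaneous activity may become visible when many cells contribute to one reading. That is probably why imaging a fully labeled glomerulus can detect dilutions that electrodes miss.

The gain requires many axons to contribute light. Here thirty-nine are dark, so in d′ = Δr√N/σ, N is one. She has the firing variability of a single neuron, with optical noise added, and no pooling advantage to budget for.

She should let the spike curve guide her as usual. She can spread her trials across the five effective dilutions, interleave solvent, and average repeats within each fly.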